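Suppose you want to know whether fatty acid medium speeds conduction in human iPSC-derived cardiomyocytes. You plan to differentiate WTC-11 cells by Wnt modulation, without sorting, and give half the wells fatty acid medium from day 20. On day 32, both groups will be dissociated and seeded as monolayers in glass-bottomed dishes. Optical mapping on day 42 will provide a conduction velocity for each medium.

A quick comparison of those velocities could credit the medium with a difference due to handling, or miss a real benefit because both groups conduct badly. In the m34Sk3 line, unpurified cultures replated on day 21 or later settle mostly into separate clusters. They conduct slowly, with disordered waves or missed beats, even after ten days of recovery. Cultures replated by day 18 conduct uniformly, as do those never dissociated. WTC-11 need not share that exact boundary, but a day 32 transfer is too risky to adopt unchecked.

Move the cells first and treat them afterwards.

1. Choose one replating day for both groups between days 12 and 18, once coordinated beating has begun. Day 15 is convenient.
2. Reserve undissociated wells for each medium. These show how cells of the same age conduct without a transfer.
3. Dissociate the remaining wells with TrypLE for 5 minutes at 37°C. Seed the Matrigel-coated recording dishes at equal viable density in RPMI/B27 with 10 µM Y-27632.
4. Start the fatty acid medium on day 20, and leave the sheets in place until day 42. This comfortably exceeds the minimum recovery of 10 days.
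5. Map at 60 and 100 beats per minute. Check for unbroken wavefronts and one response to every stimulus, then compare velocities at matched rates.

If there is a pressing reason to transfer older cells, test that schedule in WTC-11 beforehand, using your own media. Replate sister wells on about days 15 and 25 at equal viable density, and map them beside undissociated controls on about day 40. Accept late replating only if those sheets are uniform and as fast as the early ones.

Nothing about a change of medium requires the cells to stay in their original wells, so replate on day 15 and give the fatty acids in the recording dishes.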